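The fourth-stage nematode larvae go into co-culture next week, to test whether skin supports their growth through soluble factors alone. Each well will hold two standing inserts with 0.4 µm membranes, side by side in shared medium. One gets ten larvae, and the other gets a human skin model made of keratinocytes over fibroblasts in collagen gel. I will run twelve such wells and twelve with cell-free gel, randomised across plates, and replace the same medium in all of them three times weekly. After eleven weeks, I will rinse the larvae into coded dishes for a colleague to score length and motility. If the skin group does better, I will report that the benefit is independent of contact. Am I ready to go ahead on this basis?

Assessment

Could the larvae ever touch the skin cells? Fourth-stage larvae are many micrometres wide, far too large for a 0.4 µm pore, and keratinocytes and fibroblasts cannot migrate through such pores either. So they will start apart, but what shows that they are still apart at week eleven? The skin model contains motile, dividing cells, and the larvae are washed and moved before anyone scores them. Separation is being assumed for the entire experiment.

From the dimensions alone I would expect it to hold. The reason for doubt is purely empirical: over a few weeks, fibroblasts can leave a collagen gel, appear inside a neighbouring insert and wrap its contents in cells and matrix. How they get there is unsettled, and the evidence is sparse and varies between labs, so you need to find out whether it happens in yours. Rinsing could hide such a layer while leaving its benefit in your scores.

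Go ahead only once verification is part of the protocol. Look for cells around the larvae weekly and again before the final rinse, and stain their insert membranes for nuclei at harvest. If the advantage persists in wells that stay clear, I would be reasonably confident in calling it independent of contact.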